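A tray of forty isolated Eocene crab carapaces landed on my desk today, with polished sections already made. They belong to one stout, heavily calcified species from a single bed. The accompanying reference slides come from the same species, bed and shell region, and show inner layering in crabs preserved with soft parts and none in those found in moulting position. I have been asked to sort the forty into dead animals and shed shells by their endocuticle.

A rushed sort would put moults in the carcass pile if this species kept its inner laminae after shedding. That can happen in thin-shelled prawns, possibly because they resorb less cuticle, although the explanation is untested. My crabs are heavily calcified, and, more decisively, their independently identified moults have lost the layering that their carcasses retain. The feature separates the groups in this material, so I can use it as requested.

I will orient each section, find the inner edge and view it beside the reference slides at matching magnification. I will look at several places along it so that one damaged patch does not decide the matter. Where the inner laminae persist, I will put down probable carcass. Where they are gone from an otherwise well-preserved shell, I will put down probable moult. Anything recrystallised or too worn to read gets no assignment.

My spreadsheet will give an image and the matching reference slide for each decision. I can start at the microscope this afternoon.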